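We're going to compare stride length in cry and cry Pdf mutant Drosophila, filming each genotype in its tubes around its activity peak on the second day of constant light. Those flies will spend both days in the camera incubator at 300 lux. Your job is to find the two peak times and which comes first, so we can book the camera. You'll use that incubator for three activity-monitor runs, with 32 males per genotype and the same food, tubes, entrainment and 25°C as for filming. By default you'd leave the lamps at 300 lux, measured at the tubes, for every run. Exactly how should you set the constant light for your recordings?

These recordings have to predict when flies will peak under your filming conditions, so what matters is whether anything could make the monitored flies keep different time from the filmed ones.

Constant light normally makes flies arrhythmic, which would leave no peak to book. That effect works largely through CRY-dependent degradation of TIM, however, and both your genotypes are cry mutants. Losing PDF can weaken the rhythm, but you only need the second day, before much desynchronization is likely to have built up. With 96 males per genotype across three runs, I should be able to locate a useful peak and see how well it repeats.

Light also reaches the clock through the eyes, so intensity could shift the peaks, perhaps differently in the two genotypes. Their order at 300 lux might therefore not hold in dimmer or brighter light. That would matter for a general claim about PDF and circadian phase, but your flies will be filmed at 300 lux, and any shift it causes belongs in the booking. Dimming the lamps to sharpen the rhythms could give you cleaner peaks at the wrong hours, while trying three intensities would sacrifice replication of the only one you will use.

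The remaining concern is that the same nominal setting could deliver different conditions in the two experiments. Here the light is measured at the tubes, the incubator and lamps are the same, and food, entrainment and temperature all match, leaving little room for a discrepancy large enough to move a booking.

I'll keep the lamps at 300 lux at the tubes, continuously through both days, for all three runs, and give you the day-two peak times and their order from those recordings.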